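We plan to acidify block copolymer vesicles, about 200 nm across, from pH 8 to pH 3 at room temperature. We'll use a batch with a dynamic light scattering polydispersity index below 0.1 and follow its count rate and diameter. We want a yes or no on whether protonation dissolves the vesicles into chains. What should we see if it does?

Your starting batch is described by a measurement in which large objects drown out small ones. That imbalance can hide variety, and is probably why a low index sometimes accompanies a broad vesicle population. It would matter if your conclusion depended on uniformity.

You are asking only whether the vesicles disappear. Whether their radii vary by 15% or 30%, they are vastly larger and brighter than free chains, and any substantial surviving population would dominate the signal.

Go ahead as planned. If they dissolve, expect the count rate to collapse and the 200 nm population to vanish, leaving a weak signal from chains several nanometres across.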